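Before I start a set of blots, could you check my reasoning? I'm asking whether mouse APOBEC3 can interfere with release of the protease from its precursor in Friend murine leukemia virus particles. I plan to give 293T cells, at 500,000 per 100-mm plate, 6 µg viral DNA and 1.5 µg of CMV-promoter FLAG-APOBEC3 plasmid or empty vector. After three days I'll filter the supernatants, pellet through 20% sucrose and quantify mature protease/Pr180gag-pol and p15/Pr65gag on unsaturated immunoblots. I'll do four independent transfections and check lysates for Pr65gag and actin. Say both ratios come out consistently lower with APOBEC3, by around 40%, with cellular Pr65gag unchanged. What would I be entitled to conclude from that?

You could conclude that mouse APOBEC3, at this expression level, reduces Gag-Pol and Gag processing in released particles, supporting interference with protease release.

The obvious worry is that the extra CMV-driven expression simply lowers virus production. However, cellular Pr65gag is unchanged, and each ratio compares product with precursor in the same sample, so particle yield and recovery largely cancel. Less mature protease per Pr180gag-pol is what impaired autoprocessing predicts, and less p15 per Pr65gag is its expected downstream consequence. A consistent 40% fall across four transfections is credible on unsaturated blots. Whether APOBEC3 acts by binding the precursor directly is a separate question, but your design suits the one you are asking.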